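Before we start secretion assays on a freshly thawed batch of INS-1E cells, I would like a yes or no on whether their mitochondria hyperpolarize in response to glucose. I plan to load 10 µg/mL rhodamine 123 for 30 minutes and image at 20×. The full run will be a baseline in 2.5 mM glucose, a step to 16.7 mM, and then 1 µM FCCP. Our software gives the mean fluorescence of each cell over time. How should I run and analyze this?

These traces arise because rhodamine 123 collects in polarized mitochondria and, at your loading, quenches its own fluorescence there. When potential increases, more dye leaves the cytosol for the quenched pool and the cell darkens. When potential collapses, dye is released and the cell brightens.

That reading relies on mitochondrial fluorescence remaining roughly constant. It breaks down when oligomycin is given to INS-1E cells at high glucose, since the mitochondria then dim and the response must be taken from a mitochondria-free nuclear region. Your only additions are glucose and FCCP, and whole-cell traces give the correct direction for both in this line. Direction is all you need, so your objective and software will do.

1. Load the cells as planned, wash away external dye, and let them settle in warm buffer containing 2.5 mM glucose.
2. Choose a field with healthy cells and some empty space. Use gentle illumination, leave room for the signal to rise without saturating, and keep the settings fixed.
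3. Record a few minutes of baseline, raise glucose to 16.7 mM, and continue until the trace settles.
4. Add 1 µM FCCP and record the brightening, which confirms that the dye responds to depolarization.
5. Repeat in a second well with low-glucose buffer in place of the glucose step, to show drift and any effect of the addition itself.
6. Outline whole cells, subtract the background measured in the empty space, and divide each trace by its own baseline mean. Keep the result qualitative, because amplitude also depends on mitochondrial content, starting potential and quenching.
7. Compare the wells. If FCCP gives no rise, check loading and cell health and repeat. If FCCP works but glucose does no more than buffer, hold the batch back and retest it. If glucose lowers the signal beyond the control and FCCP raises it, answer yes and start your secretion assays.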